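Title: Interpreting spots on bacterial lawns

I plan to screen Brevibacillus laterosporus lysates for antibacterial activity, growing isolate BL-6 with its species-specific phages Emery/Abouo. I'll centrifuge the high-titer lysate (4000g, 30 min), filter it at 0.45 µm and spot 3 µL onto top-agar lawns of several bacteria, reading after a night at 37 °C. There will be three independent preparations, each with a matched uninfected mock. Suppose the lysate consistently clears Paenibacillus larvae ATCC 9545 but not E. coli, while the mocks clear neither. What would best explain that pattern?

Let's start with what is in that 3 µL. Spinning and filtering remove the cells, but we keep the phages, the spent medium and everything soluble that escaped when BL-6 burst. The mock clears nothing, so we can set aside the medium and whatever healthy cells routinely secrete at these levels. The activity depends on infection.

Could the phages themselves be infecting P. larvae? They certainly pass a 0.45 µm filter, and Paenibacillus is a much closer relative of their host than E. coli is, so the pattern would fit. But they would have to attach to and kill cells of another genus, and these phages are specific to B. laterosporus. Even killing without replication at high titer generally needs attachment. Meanwhile, B. laterosporus is a well-known producer of antimicrobial peptides and bacteriocins, so we have a much likelier source of activity. If we dilute the lysate, we expect the clearing to fade without resolving into individual plaques on P. larvae, while plaques still appear on BL-6.

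Next, does infection make the cells produce something new, or just let out what they already hold? Here our mock can't help, because its cells were never broken open. A mechanically lysed, uninfected culture would address that, and would also help us judge whether a phage lytic enzyme contributes. This affects the mechanism we claim, but either way we have a soluble antibacterial agent.

So our best explanation is a non-replicating antibacterial product released or induced during phage infection, most likely a BL-6 bacteriocin or antimicrobial peptide. P. larvae is susceptible, while E. coli is plausibly protected by its outer membrane. We can go ahead with the screen as planned, then pellet the phages by ultracentrifugation, expecting the activity to stay in the supernatant.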